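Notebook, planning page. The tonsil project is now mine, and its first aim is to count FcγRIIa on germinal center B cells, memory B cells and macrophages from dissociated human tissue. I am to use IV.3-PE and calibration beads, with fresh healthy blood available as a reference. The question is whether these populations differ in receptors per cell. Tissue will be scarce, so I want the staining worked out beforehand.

Much of this suspension will be B cells, so I have to think about FcγRIIb. On B cells from healthy blood, IV.3-PE binds it at the saturating doses that counting requires. The extent in tissue or activated cells is not established, but I should plan for it. Otherwise, a difference in FcγRIIb between my populations could pass for a difference in FcγRIIa.

My fluorescence-minus-one (FMO) tube will not rescue me, as it lacks the antibody responsible. Nor can I go below saturation without missing real FcγRIIa. I need to occupy FcγRIIb first. Clone 2B6 does that efficiently on blood B cells and leaves FcγRIIa-rich monocytes as bright as before.

I will begin with this sequence, adjusting the timing and the no-wash step if necessary:

1. I will chill the cells on ice and add Human TruStain FcX.
2. I will give them unlabeled, aglycosylated 2B6 N297Q at 10 µg/mL for roughly 15 minutes.
3. I will leave that in and add saturating IV.3-PE for roughly 20 minutes.
4. I will wash, acquire, subtract the FMO and convert with the beads.

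Other groups' results disagree with one another, so the first tonsil gets a check with our IV.3 lot. I need duplicate Fc-blocked tubes for IV.3 only, 2B6 then IV.3, and FMO. The reference blood gets the same set, supplying B cells and classical monocytes as controls.

Should blood B cells stay above FMO despite blocking, I will titrate 2B6 and search for other background. Should classical monocytes lose much signal, I will examine the blocker's dose and specificity. If both behave, a tonsil signal that falls by more than the duplicate scatter tells me to retain the block.

Any tube for measuring FcγRIIb itself must go without unlabeled 2B6. For FcγRIIa, I will block every sample unless several donors show that it makes no difference.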